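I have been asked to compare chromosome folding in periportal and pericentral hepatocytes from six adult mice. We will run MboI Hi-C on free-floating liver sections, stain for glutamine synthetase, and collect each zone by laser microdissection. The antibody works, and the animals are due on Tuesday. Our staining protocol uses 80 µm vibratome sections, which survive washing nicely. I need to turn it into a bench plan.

The setting I must change is thickness. At 80 µm I would have sturdy sections and poorly cut chromatin, because MboI digestion falls off above about 10 µm, even with both faces exposed. I will cut at 8–10 µm in ice-cold PBS and let fixation supply the strength. That means small blocks in 1% paraformaldehyde for 4 h at 17°C, followed by glycine.

After 20 min of lysis on ice with 0.2% Tween-20, the sections get 1.2% SDS at 65°C for 1 h. That sounds rough, but liver fixed this way tolerates it. Next come 1% Triton X-100 for 15 min, MboI overnight and biotin fill-in for 2 h, all at 37°C, then ligation for 8 h at 25°C. Staining and dissection come last.

Before booking the laser, I want a gel showing a shortened smear after digestion and a sharp, high band after ligation. Since the blade splits nuclei, I will count two profiles as one cell and collect at least 600 profiles per library.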